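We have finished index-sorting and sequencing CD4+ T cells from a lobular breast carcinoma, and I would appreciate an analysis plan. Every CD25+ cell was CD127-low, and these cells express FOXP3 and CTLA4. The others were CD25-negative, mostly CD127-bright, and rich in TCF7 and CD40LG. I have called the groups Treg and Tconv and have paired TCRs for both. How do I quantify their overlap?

Build a clone frequency table for the two groups you already have. Define clones by their paired receptor chains, and divide each clone's cell count by the number of cells with a recovered receptor in that group.

A third group is needed when a breast tumor sample contains CD25+CD127+ cells, which can be Treg-like and raise the apparent overlap if counted as Tconv. All your CD25+ cells are CD127-low, and the bright signal on the other cells shows that the stain worked. You have no such population to separate, and the transcripts agree with your labels.

Calculate the ordinary Morisita–Horn index, 2Σab/(Σa² + Σb²), where a and b are each clone's Treg and Tconv frequencies. Zero means no observed sharing, and one means identical frequencies. Also add up the Treg frequencies of the shared clones.

Give the cell counts beside both values, because small samples miss rare clones. Where a large clone has just one member in the opposite group, inspect that well for a sorting error or doublet before accepting the match.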